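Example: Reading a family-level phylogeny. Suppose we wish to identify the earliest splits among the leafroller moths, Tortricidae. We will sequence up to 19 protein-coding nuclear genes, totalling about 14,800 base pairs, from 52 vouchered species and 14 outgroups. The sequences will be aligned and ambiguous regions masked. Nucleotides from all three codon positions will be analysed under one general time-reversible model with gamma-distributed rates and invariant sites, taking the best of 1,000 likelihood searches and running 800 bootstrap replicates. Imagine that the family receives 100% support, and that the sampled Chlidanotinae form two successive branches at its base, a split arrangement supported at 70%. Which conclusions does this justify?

Let's draw the two claims separately. The branch enclosing Tortricidae has 100% support against 14 outgroups. The branch that separates the chlidanotine lineages, joining one to the remaining tortricids, has 70%, so about three in ten resampled datasets fail to recover it. Our 1,000 searches reassure us that we found a good tree under this model, but add no evidence for that branch.

Now we ask whether the model could mislead us. We have pooled all codon positions, and fast synonymous sites can saturate and drift in base composition between lineages. Gamma-distributed rates allow for differences in speed, but not for those compositional shifts. Such bias would have to be severe to invent the whole family, which is unlikely. A modest bias could, however, move a short basal branch, and bootstrapping would not expose it.

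We can therefore conclude that the sampled tortricids are strongly supported as monophyletic, and that our best tree places the chlidanotine lineages as the earliest offshoots. Paraphyly of Chlidanotinae is a tentative hypothesis, insufficient for reclassification. To firm it up, we would reanalyse with codon partitions and without synonymous changes, and test against a tree that forces the subfamily together.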